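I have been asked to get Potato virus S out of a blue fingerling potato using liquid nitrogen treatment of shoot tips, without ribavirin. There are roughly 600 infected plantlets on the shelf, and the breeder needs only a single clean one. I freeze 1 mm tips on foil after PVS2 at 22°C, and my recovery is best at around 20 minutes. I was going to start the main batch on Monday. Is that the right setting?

Go far longer, until only about 3–5% of frozen tips regrow. Twenty minutes probably preserves infected cells beside the meristem. Cutting the time, or raising it moderately, tends just to give fewer infected plants, and the long soak still needs the freeze. Use Monday to try 120, 135 and 150 minutes, and score real shoots, because many tips survive without growing. Then freeze a few hundred at whichever time leaves a few percent. Support for this target is limited, so verify each plant by RT-qPCR at three months and after another three in the greenhouse.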